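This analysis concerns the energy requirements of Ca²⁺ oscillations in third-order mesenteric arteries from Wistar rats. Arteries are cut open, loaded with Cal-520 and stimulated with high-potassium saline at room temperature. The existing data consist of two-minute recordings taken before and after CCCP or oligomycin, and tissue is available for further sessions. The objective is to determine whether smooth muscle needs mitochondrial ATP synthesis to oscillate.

Inhibition by both drugs will not establish ATP dependence, because oligomycin can suppress oscillations through reactive oxygen species (ROS). We will therefore test vehicle and each drug with and without the antioxidant MitoTEMPO (10 µM), measuring total ROS and superoxide. Inhibition (1 − after/before) will be averaged per animal and compared between independent antioxidant and control groups by Welch's test. Relief confined to oligomycin will indicate an oxidative contribution distinct from CCCP's action. Residual inhibition will prompt confirmation of ROS suppression, then ATP measurement. Because published findings conflict, we will estimate rescue in our own arteries.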